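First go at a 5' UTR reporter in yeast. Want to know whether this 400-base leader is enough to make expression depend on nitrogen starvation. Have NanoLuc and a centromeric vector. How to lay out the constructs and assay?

Put the leader between a constitutive promoter and NanoLuc, and compare it with an otherwise identical construct carrying a short, unregulated leader such as that of PGK1. A moderate promoter such as ADH1 and a CYC1 terminator are reasonable choices. Join your leader at the transcription start so that it replaces the promoter's own UTR, and put the NanoLuc start exactly where the native one was, without a cloning scar. Use NanoLuc-PEST if you can, since stable protein made before starvation will hide changes, especially repression. Include empty vector for background and, ideally, the GCN4 leader with a 3-AT treatment in a His+ strain as a positive control for translational regulation.

Grow three or four independent transformants per construct in selective medium to an OD600 of about 0.4 to 0.6. Split each, wash, and resuspend in warm medium with or without nitrogen. For starvation, use yeast nitrogen base without amino acids or ammonium sulfate, plus 2% glucose, and add 5 g/L ammonium sulfate for the control. Use a strain that is prototrophic once it carries the plasmid, because supplements can supply nitrogen and omitting them causes a different starvation.

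Sample at 0, 0.5, 1, 2 and 4 hours. Mix 25 to 50 µL of culture with an equal volume of Nano-Glo reagent in a white plate and read after a fixed delay of about five minutes. Run a dilution series first, as NanoLuc easily saturates the reader. Record OD and freeze a pellet for RT-qPCR at each point, using a spike-in or validated references because ACT1 can change during starvation.

Calculate the starved-to-fed ratio for your leader and divide it by the control's ratio, since starvation lowers translation generally. A reproducible difference shows that the leader is sufficient, and one that remains after correcting for reporter RNA points to translation. If it works, confirm the transcript start by 5' RACE, then mutate any upstream starts. If it does not, test the native promoter with each leader.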